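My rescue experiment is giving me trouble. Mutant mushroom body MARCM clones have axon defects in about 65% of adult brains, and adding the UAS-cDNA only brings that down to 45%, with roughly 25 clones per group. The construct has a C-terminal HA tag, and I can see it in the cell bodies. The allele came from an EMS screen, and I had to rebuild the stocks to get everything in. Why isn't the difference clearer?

You may have a partial rescue, but these numbers can't distinguish it from none. Roughly 16/25 versus 11/25 gives p ≈ 0.26, and reliably detecting that difference takes about 100 brains per group.

Before collecting more, I'd suspect a second EMS hit. Everything distal to the FRT becomes homozygous in the clone, and your cDNA only corrects one gene. Make clones of an independent null allele, with and without the rescue. A milder, fully rescued defect points to your EMS chromosome, which you can clean by recombination. Also sequence the lesion in the rebuilt stocks and use siblings as unrescued controls, since rebuilding may have changed the background.

Next comes late or weak expression. HA in adult cell bodies doesn't show that protein was present when the axons grew, and GAL80 perdurance delays its onset. Stain at that stage, use OK107 if your driver comes on later, and try raising all groups at 29°C. Express the cDNA in wild-type clones too. If that causes defects, you need less expression.

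Finally, the tag may interfere, or you may have the wrong isoform. Try an untagged cDNA, with a genomic rescue construct as the fallback.

For the repeat, score blind and separate neuroblast from single-cell clones, since a different mix between groups can hide a rescue. Check unshocked siblings for labeled mushroom bodies too, because larval neuroblasts can silence tub-GAL80 while still heterozygous, and any such labeling that lasts into adults would dilute the defects in both groups.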